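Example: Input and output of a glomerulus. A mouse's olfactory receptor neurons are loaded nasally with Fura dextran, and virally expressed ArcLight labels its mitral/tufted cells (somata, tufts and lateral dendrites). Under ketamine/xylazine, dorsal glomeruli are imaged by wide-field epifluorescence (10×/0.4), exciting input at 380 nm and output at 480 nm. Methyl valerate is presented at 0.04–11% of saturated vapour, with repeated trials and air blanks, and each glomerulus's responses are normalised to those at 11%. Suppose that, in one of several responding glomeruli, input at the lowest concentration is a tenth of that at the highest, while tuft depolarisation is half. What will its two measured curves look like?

The main thing to weigh is that your output region also collects light from lateral dendrites and neighbouring glomeruli, whereas Fura is confined to receptor axons. The measured output is therefore a weighted average of the tuft and its surroundings. As a rough illustration, if 30% of the signal at 11% came from surroundings whose low-to-high ratio was between 0.2 and 0.7, your true 0.5 would read as 0.41 to 0.56. Erasing the difference from the input would require the background both to dominate and to fall as steeply as the input. That is unlikely over a focused, responding tuft packed with membrane, especially as the background is itself mitral/tufted activity.

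Sensor nonlinearity could also bend the curves. However, ArcLight is reasonably linear over modest depolarisations, and Fura would need severe saturation to turn a tenth into a half.

Both raw signals will be fluorescence decreases. After normalisation, expect the input to climb steeply from about 0.1 at 0.04% vapour to 1 at 11%, and the output to climb gently from about 0.5 to 1. The flatter output curve will reflect the tuft's real, weaker dependence on concentration.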